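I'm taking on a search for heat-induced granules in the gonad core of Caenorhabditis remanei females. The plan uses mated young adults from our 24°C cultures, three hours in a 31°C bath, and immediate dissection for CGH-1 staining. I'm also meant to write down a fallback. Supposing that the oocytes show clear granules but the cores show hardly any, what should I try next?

All the obvious adjustments concern the test itself, yet the animals will have spent far longer being grown than being tested. Whatever state they settle into during that time won't vanish when I move the plate. I'm reminded of production yeast, which can survive near-zero growth less well after a longer stay in the preceding slow culture, for no known reason.

My preceding culture is life at 24°C. If that dampens the response, I could keep raising the bath temperature until I was studying injury, or wrongly report that this species lacks core granules.

There is a close precedent. C. elegans raised at 24°C instead of 20°C loses nearly all its large core granules, perhaps by acclimating, while oocytes and the heat-shock reporter still respond. I don't know that C. remanei does so, but I'll test rearing before touching the heat dose. I'll divide eggs between 20°C and 24°C, keep both groups fed, and heat stage-matched females together, with C. elegans raised at 20°C as a positive control. Briefly cooling warm-grown adults wouldn't settle it. If large granules appear mainly in the cooler group, I'll rear at 20°C from hatching thereafter.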